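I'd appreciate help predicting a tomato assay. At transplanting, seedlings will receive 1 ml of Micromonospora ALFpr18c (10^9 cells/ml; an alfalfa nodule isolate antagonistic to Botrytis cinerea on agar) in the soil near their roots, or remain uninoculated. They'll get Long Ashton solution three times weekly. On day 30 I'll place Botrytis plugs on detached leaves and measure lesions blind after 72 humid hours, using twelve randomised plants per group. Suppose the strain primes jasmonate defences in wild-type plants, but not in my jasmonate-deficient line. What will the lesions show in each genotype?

Inoculated wild-type plants should develop smaller lesions than uninoculated wild-type plants. In the jasmonate-deficient line, inoculation should make little or no difference, and both groups will probably have larger lesions than even the untreated wild type.

Botrytis is a necrotroph, and tomato relies heavily on jasmonate signalling to restrict it. Priming makes that response faster and stronger once the fungus attacks. The primed state is established in the leaf before you detach it, so it should still slow lesion expansion over 72 hours. Expect reduced spread, with some necrosis remaining under the plugs. The deficient line lacks both the priming benefit and much of its basal resistance, which explains its larger lesions.

Because the strain inhibits Botrytis on agar, it is reasonable to ask whether it could reach the leaves in 30 days and act directly. It would have to travel from the soil and build up enough in the foliage to make inhibitory amounts of antifungal compounds. That is unlikely for a slow-growing, filamentous soil and root bacterium applied once below the leaves, most of which will form after inoculation. A few stray cells would be nothing like a dense colony on agar. Your design also separates the two explanations, because direct antagonism should shrink lesions in the deficient line too, whereas priming protects only the wild type. I would not expect leaf colonisation to affect the result.

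The comparison that matters is therefore the effect of inoculation within each genotype, tested as a genotype-by-treatment interaction with the plant as the replicate. The size of the reduction can't be predicted from the information given, but the order should be smallest lesions in inoculated wild type, intermediate in uninoculated wild type, and largest, about equally, in the two jasmonate-deficient groups.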